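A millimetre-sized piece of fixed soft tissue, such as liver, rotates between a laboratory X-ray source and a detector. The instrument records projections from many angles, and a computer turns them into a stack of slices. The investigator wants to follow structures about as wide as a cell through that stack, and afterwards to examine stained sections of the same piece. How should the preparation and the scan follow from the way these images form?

A boundary is visible when the signal across it exceeds the noise. In unstained tissue, that signal depends largely on density. Protein is about 1.35 g/cm³ and wax about 0.90, leaving a step of 0.45, which a quick scan of a whole block can easily lose.

Each remedy addresses one loss. A narrow core removes needless material, a long scan gathers more photons, drift correction removes the blur accumulated over those hours, and phase retrieval turns edge fringes into usable contrast. Together they can reveal even nuclei, so pilot unstained paraffin this way first. Outcomes differ among laboratories, particularly for liver, so compare your slices with stained sections of the same core.

If that fails, enlarge the step itself. With air in the spaces, it becomes roughly 1.35 g/cm³, three times as large. This leads to freeze-drying, for which eosin is unnecessary:

1. Fix in formaldehyde to stabilise the structure, and acidify with acetic acid. Work out concentration and timings on spare tissue.
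2. Wash in phosphate-buffered saline and then ultrapure water, since salts would remain after drying.
3. Dehydrate in ethanol, snap-freeze and lyophilise to constant mass in a machine that tolerates ethanol.
4. Mount rigidly in a closed, dry, thin-walled holder. Wax or glue in the pores would undo the gain.
5. Scan dry, with several voxels across a sinusoid. By similar triangles, voxel size = effective detector pixel size × R1/(R1 + R2), for source-to-sample distance R1 and sample-to-detector distance R2.
6. Rehydrate, embed in paraffin and section for H&E and immunostaining, aligning slides by their vessels.

Drying largely preserves architecture, but lengths can fall to two-thirds, and cubing that leaves about 30% of the volume. Support for the method is limited and comes from liver, so measure your own shrinkage, inspect for cracks and ice damage, and test each antibody against an adjacent, conventionally processed piece.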